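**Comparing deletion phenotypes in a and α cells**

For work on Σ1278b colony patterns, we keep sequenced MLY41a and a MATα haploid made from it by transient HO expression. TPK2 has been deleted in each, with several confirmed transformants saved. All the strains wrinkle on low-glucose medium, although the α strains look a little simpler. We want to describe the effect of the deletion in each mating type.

The natural first move is to compare each knockout with its own parent, and here that is correct. It goes wrong when the α parent is MLY40α, whose inconspicuous RIM15 truncation magnifies the effect of losing TPK2 or MGA1. Our α strain was switched directly from MLY41a and inherited its intact RIM15, so allele repair and tetrad analysis are unnecessary.

1. Streak both parents and their saved transformants, because independent isolates show whether a phenotype is reproducible.
2. Grow them side by side for six days on yeast extract and peptone plates with 0.5% glucose, giving every pattern the same conditions in which to develop.
3. Ask someone unaware of the genotypes to rate complexity, since subtle differences invite bias.
4. Compare a with a and α with α. In this lineage, α colonies tend to be a little simpler even with normal RIM15, so mixing the pairs would confuse mating type with the deletion.
5. Record each difference as the effect of tpk2Δ in that mating type. A slight or undetectable change is a credible answer.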